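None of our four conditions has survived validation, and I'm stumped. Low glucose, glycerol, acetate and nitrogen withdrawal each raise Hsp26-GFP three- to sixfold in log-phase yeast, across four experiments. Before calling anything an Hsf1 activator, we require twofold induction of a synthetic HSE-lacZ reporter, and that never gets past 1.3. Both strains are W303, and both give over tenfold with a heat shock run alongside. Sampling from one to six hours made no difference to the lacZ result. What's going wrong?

Your validation rule may be rejecting real activators. Synthetic HSE-lacZ can respond strongly to heat yet miss glucose starvation, which Hsp26-GFP detects, while peroxide can do the reverse. This doesn't hold in every lab and may not extend to your other three conditions, so check each. HSP26 also carries STREs, and all four treatments can activate Msn2/4 by lowering PKA or TOR signaling.

- Mutate the HSP26 HSEs or use Hsf1 ChIP, starting with low glucose, where Snf1 can activate Hsf1 at selected promoters.
- Repeat Hsp26-GFP in an msn2 msn4 double deletion, with STRE-lacZ in wild type alongside. Lost GFP induction and a responsive STRE reporter would implicate Msn2/4, without excluding Hsf1.
- Measure lacZ mRNA and the Hsf1 targets BTN2 and SSA4 at 15, 30 and 60 minutes. Starvation can limit beta-galactosidase synthesis, which your heat control doesn't test.

I'd keep the twofold threshold, but accept either reporter's response as a candidate and validate it by HSE dependence.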